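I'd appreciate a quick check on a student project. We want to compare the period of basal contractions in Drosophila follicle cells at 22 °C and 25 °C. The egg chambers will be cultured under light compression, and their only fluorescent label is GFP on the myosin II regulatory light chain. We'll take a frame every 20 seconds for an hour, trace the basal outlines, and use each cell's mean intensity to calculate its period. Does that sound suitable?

Yes, that will do the job. A cell-wide average becomes misleading when the protein oscillates in one spot while its overall basal signal holds nearly steady, as myosin phosphatase does in these cells. Your GFP is on myosin itself, whose pulses show plainly in the whole-cell basal mean.

Extract that mean for every frame, keeping the outline on the same cell as it moves. Correct the trace for bleaching and divide it by its average. Compute the autocorrelation, skip the peak at zero, and take the position of the next peak as the period. Multiply the lag in frames by 20 to convert it to seconds, and have the student check a few values against the peak spacing in the raw traces.

Use the same mounting and imaging settings at both temperatures. Cells in one egg chamber are not independent samples, so summarize their periods by chamber before comparing the groups. Go ahead with the outline means as you planned.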